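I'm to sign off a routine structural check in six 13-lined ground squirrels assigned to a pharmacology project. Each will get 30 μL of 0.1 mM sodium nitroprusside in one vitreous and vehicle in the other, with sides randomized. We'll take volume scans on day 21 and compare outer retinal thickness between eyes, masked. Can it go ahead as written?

The reference here sits in the same animal as the treatment, so any damage reaching both sides would cancel. Nitroprusside can do that in these squirrels: at 1.2–1.5 mM it can injure the vehicle eye as well, for unknown reasons, and the comparison then understates the loss.

That takes a damaging dose, though. At 0.25 mM and below, the available evidence, while modest, shows no damage in either eye. We're giving the same volume at 0.1 mM, well inside that range and a twelfth or less of the injurious concentration. We're also asking only about structure, which is what that evidence covers.

The vehicle eye is a reasonable reference, then, and I see no call for extra animals. I'll approve the plan, compare matching locations, and analyse one paired difference per squirrel.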